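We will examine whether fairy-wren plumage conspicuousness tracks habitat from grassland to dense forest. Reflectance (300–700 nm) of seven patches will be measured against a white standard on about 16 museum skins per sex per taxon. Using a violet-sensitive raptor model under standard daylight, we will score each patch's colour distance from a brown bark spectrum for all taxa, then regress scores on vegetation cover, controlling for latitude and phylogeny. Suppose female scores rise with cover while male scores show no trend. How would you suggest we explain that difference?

What does this score respond to? With the viewer, light and background fixed, it changes only with plumage, so rising scores mean that females in denser vegetation are further from bark brown. If female colour were unrelated to habitat, the fixed reference would not generate a slope.

My main worry is that being unlike bark need not mean being conspicuous. A leaf-green forest bird would score highly while being well hidden. For that to explain the trend, though, females would have to become green or olive as cover increases. Female fairy-wrens instead range from browns to blue, chestnut, black and white. Blue and violet, which should produce the largest distances, are far from both bark and leaves, since both reflect little short-wavelength light. A foliage reference would shift the scores and could soften the slope, but is unlikely to remove it. That is easily confirmed from the same spectra.

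I also wonder about using daylight for forest birds. Visual adaptation largely compensates for the colour of the illumination, so chromatic distances should change only modestly. Shade and obstruction do reduce how often a raptor sees the bird, but that is a plausible reason for the pattern itself.

I would explain the difference as a different balance of selection in each sex. Females, which incubate, probably gain most from brown camouflage in open country, while dense cover lowers the cost of colour and allows social or territorial signalling. Breeding males are probably under strong sexual selection to be conspicuous in every habitat, which fits if their scores are uniformly high. I would support the difference with a direct sex by cover test, and present predation and signalling as the likely explanation, since neither is measured here.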